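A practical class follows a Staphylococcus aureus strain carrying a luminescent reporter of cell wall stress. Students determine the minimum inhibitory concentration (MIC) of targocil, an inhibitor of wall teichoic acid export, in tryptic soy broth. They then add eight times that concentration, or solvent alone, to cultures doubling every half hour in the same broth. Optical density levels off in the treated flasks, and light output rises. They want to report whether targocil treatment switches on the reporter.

Question 1. Do the students have grounds to believe that the drug was active at this dose?

Answer. Yes. Doubt arises when a dose chosen in broth is carried into a setting such as human serum, where the cells stop multiplying but keep adding wall teichoic acid. Growth cannot report drug activity there, and targocil can leave the D-alanylated polymer elevated even at very high concentrations. Such work calls for comparing inhibitors of the first enzyme, TarO, and measuring the polymer directly. The students' cells, however, were dividing in the very medium used for the MIC. Their treated flasks stopped growing, which shows directly that the drug acted under the conditions of the assay.

Question 2. How should they calculate the response?

Answer. They can use the ordinary reporter analysis. First, they subtract the readings for sterile broth from both luminescence and optical density. Second, they divide corrected luminescence by corrected density for each flask, because the cultures reach different cell densities. Third, they divide the treated value by the solvent value at the same time point, choosing a time when the solvent culture is still exponential. This gives the fold induction. Finally, they repeat the calculation for independently grown cultures and report the average and spread. Ratios consistently above one indicate that the reporter was induced.

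Question 3. Must they extract teichoic acid or add TarO inhibitors before writing their conclusion?

Answer. No. They are describing a response to targocil in growing broth cultures, and their conclusion does not depend on holding the polymer at some baseline in resting cells. The drug's shortcomings in serum are no evidence that it fails in broth. If the induction is reproducible, they should state that a growth-inhibitory dose of targocil activates the cell wall stress reporter, giving the strain, medium, concentration and sampling time.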